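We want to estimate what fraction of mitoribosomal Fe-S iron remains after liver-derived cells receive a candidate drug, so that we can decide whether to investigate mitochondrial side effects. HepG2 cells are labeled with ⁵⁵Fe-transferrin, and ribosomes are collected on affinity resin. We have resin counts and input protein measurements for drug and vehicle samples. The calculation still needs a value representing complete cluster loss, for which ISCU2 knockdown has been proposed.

Let R be resin counts divided by input protein. It contains specific iron, S, and background iron, B, so R = S + B. A perturbation therefore gives ΔR = ΔS + ΔB, and it reports cluster loss only when ΔB is near zero.

ISCU2 depletion can violate that condition. Cells respond as though iron-starved and accumulate mitochondrial iron, probably as aggregates that follow the resin. Suppose S = 2B, making R = 3B. If knockdown abolishes S but triples B, R remains 3B, and any further contamination makes it rise. Subtracting a knockdown-matched control is not a validated repair.

We must therefore remove S while holding B steady, by removing the proteins that ligate the clusters.

1. Tag a nonligating subunit, and estimate B with an unrelated mitochondrial protein bearing the same tag.
2. Deplete the ligating subunits of every cluster. Transfect on days zero and three, label from day three, induce the bait on day four, and harvest on day six.
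3. Require similar lysate ⁵⁵Fe per milligram in all conditions, including the drug, which could itself change iron uptake.
4. Confirm that vehicle R exceeds background and that depleted R falls toward it. Blot for bait and partners, since losing whole particles also lowers S.
5. To test the ligands, restore RNAi-resistant wild-type or cysteine-substituted subunits and measure function and assembly. A mutant's failure counts only if it is expressed and the wild type rescues.

With comparable backgrounds and particle recovery between drug and vehicle, the retained fraction is approximately:

F = (R_drug − R_depleted) / (R_vehicle − R_depleted).

This describes specifically bound iron, while cluster type requires structural or spectroscopic evidence. Support for the approach is thin and findings vary among labs, so measure lysate iron and control-resin counts in an ISCU2 pilot to learn whether B moves in your cells.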